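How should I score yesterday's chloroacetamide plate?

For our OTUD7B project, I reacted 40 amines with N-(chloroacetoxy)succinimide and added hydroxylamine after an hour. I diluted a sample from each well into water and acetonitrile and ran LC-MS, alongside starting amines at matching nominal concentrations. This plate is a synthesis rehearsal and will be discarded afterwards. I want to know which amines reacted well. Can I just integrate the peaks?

Integrate each remaining amine peak and estimate conversion as 1 − (remaining area/starting area), using matched injections within the detector's linear range. Confirm that the expected product mass appears too, since consumption alone does not prove the right reaction occurred. Hydroxylamine becomes a concern when crude mixtures are carried into a protein assay, where it can eliminate the intact-mass signal of targets such as OTUD7B. Your samples contain only small molecules and will never meet the enzyme, so that problem cannot arise. Score the plate normally.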